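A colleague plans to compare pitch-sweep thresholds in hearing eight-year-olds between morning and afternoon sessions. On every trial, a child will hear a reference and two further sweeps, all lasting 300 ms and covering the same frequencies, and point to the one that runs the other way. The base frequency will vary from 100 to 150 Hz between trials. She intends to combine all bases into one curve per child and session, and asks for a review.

Combining bases would conceal a bias if the children were calling single sweeps "up" or "down", because those answers partly follow overall pitch when the sweep is shallow. Her children will instead choose the different sweep among sounds sharing one range. In that task, going from 100 to 150 Hz moves accuracy by no more than about 5 percentage points, so splitting by base would only thin out her data. She should pool as proposed and compare morning and afternoon thresholds at d′ = 0.77.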